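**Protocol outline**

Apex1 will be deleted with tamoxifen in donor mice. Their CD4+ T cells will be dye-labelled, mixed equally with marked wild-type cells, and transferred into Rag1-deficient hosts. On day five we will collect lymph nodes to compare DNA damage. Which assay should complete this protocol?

**Notes**

The deleted enzyme lies upstream of a popular readout, and disabling a marker's source can hide a condition that persists. After bafilomycin, senescent cells can lose their diagnostic stain, probably because the lysosomal enzyme behind it stays disrupted.

Likewise, γH2A.X needs breaks or stressed forks, which Apex1 loss probably reduces by limiting incision and cycling. Healthy dividing T cells stain intensely, while knockouts can look deceptively clean despite increasing lesions and apoptosis.

1. Sort by genotype and division, and quantify abasic sites with an aldehyde-reactive probe.
2. Measure apoptosis by cleaved caspase-3.
3. Use γH2A.X only for replication and repair signalling, expecting wild-type above knockout.
4. Test that expectation in each host, with naive and activated wild-type controls, because results elsewhere are mixed.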